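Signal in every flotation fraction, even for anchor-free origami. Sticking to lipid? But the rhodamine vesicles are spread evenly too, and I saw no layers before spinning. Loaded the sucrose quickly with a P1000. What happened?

Your sucrose layers almost certainly mixed during loading. A fast P1000 jet easily does that, and it explains both the missing interfaces and the evenly spread vesicles. Without a gradient nothing separates, so this run says nothing about whether the origami sticks to lipid.

Next time, mix the sample to 30% sucrose at the bottom, overlay with 20 to 25%, and finish with a thin layer of plain buffer, keeping the same salts throughout. Add each layer slowly down the wall of the tilted tube, using a P200 with a cut tip, or underlay with a syringe and blunt needle, lightest solution first. You should see interfaces against the light. Practising with food dye in alternate layers is worth five minutes.

Spin promptly, starting with about 150,000 g or more for one to two hours in small swinging buckets, within your rotor's limits. Use gentle acceleration and little or no brake, then collect from the top.

Include vesicles alone and origami alone. The vesicles should gather at the top interface while the origami stays low. If sharp layers still give spread vesicles, check the sucrose concentrations and spin longer, or switch to iodixanol, which is gentler osmotically.

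Only if anchor-free origami then floats with the vesicles should you suspect sticking, in which case lower the magnesium and add NaCl.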